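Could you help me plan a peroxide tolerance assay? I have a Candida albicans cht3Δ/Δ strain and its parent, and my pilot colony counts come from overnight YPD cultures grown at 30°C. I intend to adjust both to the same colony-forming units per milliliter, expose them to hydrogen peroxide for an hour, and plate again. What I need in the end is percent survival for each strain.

Change how you grow the cells first. In YPD broth, at either 30°C or 37°C, this mutant stays joined in clusters. A cluster yields one colony if any member survives, so you would both add too many mutant cells and overestimate their survival. Longer incubation will not separate them, and sonication may fail too.

1. Streak both strains on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v) and grow for 24 hours at 30°C.
2. Restreak on fresh Winge agar for 14 hours at 30°C.
3. Harvest directly into PBS, wash, and resuspend. Skip any broth step, including liquid Winge.
4. Inspect a few hundred particles per strain and divide cell bodies by particles. Both strains should give similar values, with mostly singles and budding pairs. This check matters because the evidence for separation on these plates is limited and qualitative.
5. Count, match the densities, and run your exposure. Divide treated by untreated colony counts and multiply by 100.

Report the result as survival of 14-hour Winge plate cells, since broth cells may respond differently.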